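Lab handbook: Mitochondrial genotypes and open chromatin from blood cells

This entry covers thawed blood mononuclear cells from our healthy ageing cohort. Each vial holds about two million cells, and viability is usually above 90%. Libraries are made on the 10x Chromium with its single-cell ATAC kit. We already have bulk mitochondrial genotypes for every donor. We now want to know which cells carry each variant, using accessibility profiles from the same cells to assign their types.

Use the usual formaldehyde preparation. Fixative choice becomes a concern when this recipe is moved to DNBelab C4, where formaldehyde gives poor mitochondrial DNA (mtDNA) recovery and cold methanol does several times better, possibly because crosslinks hinder amplification after encapsulation. Our libraries are made on the Chromium, for which the formaldehyde recipe was developed, so there is no reason to switch.

1. Wash the cells in PBS and keep them whole, because isolating nuclei discards most mtDNA.
2. Fix in 1% formaldehyde for 10 minutes at room temperature in a fume hood. This helps keep mtDNA in its cell of origin.
3. Quench with glycine at a final 0.125 M. Wash twice in cold PBS, spinning at 400 × g for 5 minutes at 4°C, to remove residual fixative.
4. Permeabilize for 3 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.4, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. This admits the transposase. Leave out Tween-20 and digitonin to help retain mtDNA.
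5. Add 1 mL of the same buffer without NP-40 and spin at 500 × g for 5 minutes at 4°C to remove the detergent.
6. Resuspend in the kit's diluted nuclei buffer and count, since overloading increases doublets. Tagment and load as the kit directs.
7. Align to a reference with nuclear copies of mtDNA masked, so that true mitochondrial reads are not lost as ambiguous.
8. Check mtDNA coverage and confirm several thousand unique nuclear fragments per cell, since genotyping and cell typing share one library.
9. Compare variant calls with the donor's bulk genotype and tabulate them by cell type. Validate very rare variants with a sensitive independent assay, because depth alone cannot make them reliable.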